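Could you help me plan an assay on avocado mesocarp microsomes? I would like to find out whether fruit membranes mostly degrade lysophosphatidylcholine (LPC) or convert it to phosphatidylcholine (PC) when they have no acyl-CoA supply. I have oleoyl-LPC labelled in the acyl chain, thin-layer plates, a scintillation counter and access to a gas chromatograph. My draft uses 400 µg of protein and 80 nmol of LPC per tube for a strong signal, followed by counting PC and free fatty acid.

The most valuable change is to let your membranes set the dose. Safflower microsomes carry roughly 14 nmol of LPC per mg, or under 6 nmol in a tube like yours. If avocado is similar, 80 nmol is a large excess, which could yield mainly fatty acid even from membranes that otherwise favour transacylation to PC.

Start by running an extract of untreated microsomes on a plate. Convert the LPC band to methyl esters and quantify them by gas chromatography with an internal standard. Multiply the nmol/mg by 0.4 to get your pool per tube, E. Choose a dose, A, equal to E or a little lower, and get your signal from higher specific activity.

Sample over about 15 minutes at 30 °C. Include tubes at 0.5, 1, 2 and 5 times E, because the dose warning rests on limited evidence from one seed tissue, with no known threshold.

Take the extracted products halfway up a plate in chloroform/methanol/acetic acid/water (90:15:10:3). After drying, develop to the top in heptane/diethyl ether/acetic acid (70:30:1). Count diacylglycerol too, since it is a probable product of new PC and omitting it could understate transacylation. You will need to see how much avocado makes.

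Add PC and diacylglycerol counts to get T, and call the fatty acid counts H. Your transacylated fraction is T/(T + H). For nanomoles of PC, use T/(2S), where S is the stock specific activity times A/(A + E). This assumes that added and native LPC behave as one pool. Skipping the correction loses about half the amount.

Finally, treat the PC with phospholipase A2. Expect roughly even labelling of both positions from transacylation, but about nine-tenths at sn-1 from leftover acyl-CoA. A parallel incubation with choline-labelled LPC should label PC and glycerophosphocholine, while labelled phosphocholine would implicate phospholipase C as a diacylglycerol source. Your conclusions will apply to microsomes, leaving flux in intact fruit open.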